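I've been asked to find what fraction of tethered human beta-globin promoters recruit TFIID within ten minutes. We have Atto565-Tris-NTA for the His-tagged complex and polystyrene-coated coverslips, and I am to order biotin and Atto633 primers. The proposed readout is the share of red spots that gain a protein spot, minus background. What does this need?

A quick overlap count could credit the promoter with TFIID that is really sitting on Atto633, which appears to attract the protein when it carries this label. Subtracting empty-surface counts won't help, since the dye is wherever the DNA is.

So I need the dye gone before the protein arrives. I'll order the Atto633 primer with an NdeI site, unique in the template, that releases about ten nucleotides, and put the biotin on the other end. Then I'll save the spot positions, digest in the chamber, wash, add TFIID and score recruitment against that map.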